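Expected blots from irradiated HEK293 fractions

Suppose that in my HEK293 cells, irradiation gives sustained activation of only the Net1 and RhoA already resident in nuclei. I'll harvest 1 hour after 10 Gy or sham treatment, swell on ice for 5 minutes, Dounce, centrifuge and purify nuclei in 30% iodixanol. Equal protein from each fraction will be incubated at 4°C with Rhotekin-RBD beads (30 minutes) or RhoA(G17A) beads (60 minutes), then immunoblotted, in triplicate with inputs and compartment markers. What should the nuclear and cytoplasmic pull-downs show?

Rhotekin-RBD captures GTP-bound RhoA, while RhoA(G17A) mimics nucleotide-free RhoA and captures active exchange factors such as Net1. Each pull-down therefore reports the active pool in its fraction, and the input reports the total.

Protein activated in the cytoplasm and then imported would also score as nuclear, but you have supposed that only resident nuclear protein is activated, so there is no such pool to import. Harvesting will not create one, since chilling effectively stops active nuclear transport and lysis dilutes the factors it needs.

The irradiated nuclear fractions should show a stronger RhoA band on Rhotekin-RBD beads and a stronger Net1 band on RhoA(G17A) beads than sham nuclei. Both cytoplasmic pull-downs should stay at their sham levels, which need not be zero. Total RhoA and Net1 in each fraction's inputs should be essentially unchanged, with lamin in the nuclear fraction and tubulin in the cytoplasmic one. Across your triplicates, the ratio of active to total protein should rise for both proteins only in the nuclei.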